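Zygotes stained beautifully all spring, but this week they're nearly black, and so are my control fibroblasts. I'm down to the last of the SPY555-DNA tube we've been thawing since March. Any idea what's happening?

Your dye stock has most likely gone off. Two cell types failing together points to something shared, and months of thawing let water into the DMSO and degrade the probe.

Stain fibroblasts for an hour at 1:1000 with the old tube and a fresh or borrowed one, then image them alongside a slide you know is bright in that channel.

- If only the fresh dye works, discard the old tube.
- If the slide is dark too, check the light source, filters and saved settings.
- If only the slide is bright, remake the staining medium and check the dilution.

Dissolve the replacement in anhydrous DMSO and keep small aliquots dark at −20°C, warming each before opening. Meanwhile, Hoechst 33342 will do for endpoint images, though it is too phototoxic for long zygote movies.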